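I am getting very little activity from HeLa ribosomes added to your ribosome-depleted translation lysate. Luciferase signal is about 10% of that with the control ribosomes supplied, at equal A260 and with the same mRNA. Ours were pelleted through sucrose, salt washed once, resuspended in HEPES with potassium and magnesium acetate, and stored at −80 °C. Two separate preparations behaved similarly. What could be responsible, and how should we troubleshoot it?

My best bet is the salt wash, which can strip factors that the control ribosomes retain, or damage ribosomes if magnesium is too low. Two similar preparations point to the protocol.

First, compare control ribosomes alone, yours alone, both together, and control plus your resuspension buffer. Inhibition by buffer points to cause 2, and inhibition only by your ribosomes suggests carryover. No inhibition favors the others.

1. The wash removed factors. Compare unwashed ribosomes, or add back dialyzed, concentrated wash. If either rescues activity, pellet at 100 to 150 mM potassium acetate. Keep about 5 mM magnesium in any 500 mM wash.

2. The final salt concentrations are off. An extra 1 mM magnesium can sharply reduce translation. Match the control buffer, or titrate magnesium in 0.5 mM steps.

3. An inhibitor carried over. Omit cycloheximide and heparin, if used, and repellet through a clean cushion.

4. The ribosomes are damaged or overestimated. Check for an A260/A280 near 1.9, intact rRNA and both subunits on a gradient. Resuspend gently with 1 mM DTT and 250 mM sucrose, clarify before measuring, and snap freeze in single-use aliquots.

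If activity stays low, test fresh, unwashed ribosomes from subconfluent cells at 0.5, 1 and 2 times the usual amount. Taking some control ribosomes through your procedure will also separate handling losses from a problem with the cells.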